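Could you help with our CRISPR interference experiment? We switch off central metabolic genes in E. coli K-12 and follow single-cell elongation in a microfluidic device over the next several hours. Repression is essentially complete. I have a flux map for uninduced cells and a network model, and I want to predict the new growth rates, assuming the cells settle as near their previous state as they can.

Measure that nearness in metabolite turnover. Summed flux differences, absolute or squared, depend on each reaction's arbitrary scale: doubling its coefficients halves its flux. Equivalent models can thus predict either arrest or growth, however the gene is silenced.

Split reversible reactions into nonnegative directions, then total each internal metabolite's production, tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ, from coefficients S and fluxes v. Scale cancels in this product. Block the target's reactions, minimize Σₘ|tₘ − tₘ(uninduced)| at steady state within your bounds, and compare biomass flux with relative elongation rate.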